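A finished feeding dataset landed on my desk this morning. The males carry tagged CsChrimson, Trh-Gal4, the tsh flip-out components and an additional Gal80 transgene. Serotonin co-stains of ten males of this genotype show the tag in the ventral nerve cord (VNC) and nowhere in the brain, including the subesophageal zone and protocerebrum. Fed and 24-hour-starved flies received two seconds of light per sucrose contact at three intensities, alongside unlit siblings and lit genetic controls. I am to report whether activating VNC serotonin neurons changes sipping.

First I need to know which cells the light reached. With the plain Trh-Gal4/tsh flip-out, a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons can keep the effector. Because the SEL cells lie where sugar-responsive neurons lie, a sip phenotype in that stock belongs to VNC, SEL and PLP cells collectively. Here, the stains of the behavioral genotype cover both regions and show no tag. I can treat this as a VNC manipulation and proceed normally.

1. I will calculate each fly's typical sip duration and inter-sip interval separately. The fly is my replicate, since sips from one animal are not independent.

2. I will keep hunger states and light intensities apart, because pooling could hide an effect that appears only after starvation.

3. Within each condition, I will compare lit experimental flies with their unlit siblings and with the lit genetic controls. The first comparison holds genotype constant, and the second accounts for the light itself.

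4. For roughly normal values, I will use Cohen's d, the difference in means divided by the pooled standard deviation. Otherwise I will use Cliff's delta, P(test > control) − P(test < control). Each estimate gets a 95% confidence interval.

5. I will check that both control comparisons agree in direction, then see how the effect varies with intensity and hunger.

6. If sipping differs from both controls, I will write that activating serotonergic VNC neurons changed it, naming the measure, direction and feeding state.

VNC serotonin also slows walking. Triggering light on contact limits that influence, although I will not claim that the cells act directly on feeding circuits. Their location is established, and I need no further crosses to report it.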